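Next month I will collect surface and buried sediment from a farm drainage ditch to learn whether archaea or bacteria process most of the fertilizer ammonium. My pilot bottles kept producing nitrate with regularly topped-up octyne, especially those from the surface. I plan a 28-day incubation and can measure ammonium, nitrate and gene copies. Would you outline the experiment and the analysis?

A quick subtraction could credit archaea with bacterial nitrification and create a false depth trend. Even with top-ups, sediment bacteria may keep anywhere from a small part to over half of their activity. The evidence is limited to gene counts and modeling, and the cause is untested, so check each layer yourself.

1. Prepare uninhibited, octyne, acetylene and no-ammonium bottles, preferably with several octyne doses.

2. Measure bacterial and archaeal amoA by qPCR at the beginning and end of every treatment. This matters most, because bacterial growth with nitrate production under octyne reveals incomplete inhibition, assuming that growth requires ammonia oxidation.

3. Compare archaeal growth among treatments. Similar growth under acetylene suggests that something besides nitrification supports it.

4. Calculate rates from nitrate. Sediment releases nitrogen, so ammonium loss understates them.

5. If bacteria escaped, fit all treatments jointly within each layer, giving each group these equations:

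   r = f × vmax × B × C/(K + C)

   dB/dt = Y × r − k × B

   B is cell density, vmax maximum rate per cell, C ammonium, K half-saturation, Y yield and k decay. Remaining activity f is one without inhibitor and zero with acetylene. Under octyne, keep archaeal f at one and estimate bacterial f. Assume about one amoA copy per archaeon and three per bacterium. The two rates sum to nitrate production. Include ammonium release, assimilation and nitrification-independent archaeal growth if the data require them.

6. Use Bayesian fitting with literature priors, log-transformed nitrate and gene counts, and extra weight on scarce measurements. Integrate each group's uninhibited rate and divide by the total to get its share. Distrust shares from poor fits, and identify parameters that merely repeat their priors.

Standard primers miss comammox, so assay them separately or acknowledge that the bacterial share may contain them. Describe your pilot result as octyne-resistant nitrification that may include bacteria.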